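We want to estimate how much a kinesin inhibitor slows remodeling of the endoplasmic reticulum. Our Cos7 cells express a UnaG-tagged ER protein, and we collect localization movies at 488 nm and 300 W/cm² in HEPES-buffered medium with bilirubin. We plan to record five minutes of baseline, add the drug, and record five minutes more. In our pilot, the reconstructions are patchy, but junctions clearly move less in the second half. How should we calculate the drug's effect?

Do not calculate it from the pilot. In air-equilibrated medium, prolonged light at this intensity can stop intracellular movement by itself, which would look just like your drug working. Oxygen also shortens UnaG's flashes, so missed molecules leave gaps that confuse junction tracking. Scavenging oxygen while supplying bilirubin addresses both problems. Blinking persists, off-switching slows about fivefold, and cells are protected.

1. Start with phenol-red-free, high-glucose DMEM containing 75 mM HEPES at pH 8 and 2% w/v glucose. The HEPES counters acid from the scavenging reaction.
2. Right before each movie, supplement it with 560 µg/mL glucose oxidase, 400 µg/mL catalase and 0.3 µM bilirubin. Use plenty, and deliver the drug in the same mixture to avoid introducing air.
3. Verify on spare cells that photon counts are higher with the enzymes than without them.
4. Keep 300 W/cm² and your ten-minute schedule. About 0.6% of molecules should be fluorescent at once. If crowding defeats the fitting, lower bilirubin first.
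5. Use faster frames and high-density analysis if you need one-second reconstructions, accepting poorer precision. Counts will fall to roughly half and plateau, so match localization densities between the periods you compare.
6. Record vehicle-treated cells on an identical schedule.
7. Restore growth medium and watch illuminated and unilluminated cells for several hours, assessing internal movement, shape and viability staining. An intact outline does not rule out freezing.
8. For each cell, divide junction speed after addition by its baseline speed. Divide the mean ratio for the drug by that for vehicle, and subtract the result from one to obtain the fractional slowing.

Cos7 cells should survive more than three hours after this dose, but that evidence is confined to epi-illumination and does not demonstrate normal physiology. Motor transport needs ATP and could be sensitive to low oxygen, so compare ER movement under dim light in scavenged and normal medium. If the buffer itself markedly slows it, this assay may not suit your question.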